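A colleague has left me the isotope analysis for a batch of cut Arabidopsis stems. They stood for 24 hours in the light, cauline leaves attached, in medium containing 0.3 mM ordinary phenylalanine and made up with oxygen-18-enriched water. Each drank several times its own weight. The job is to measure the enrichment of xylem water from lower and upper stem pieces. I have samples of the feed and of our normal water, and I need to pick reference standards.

My instinct is to bracket normal water and the feed, and use that range at both heights. Is there any reason to expect far less label at the top?

There would be if I were measuring labeled Phe. The lignifying base appears to pull it from the xylem and consume it, so the free label falls steeply beyond the first 2 cm even when stems drink well. Here the Phe is unlabeled, and the isotope is in the water. Metabolism uses a negligible share of the water passing through, and several stem weights of it have already passed. The base cannot strip this tracer out.

I will therefore use one set of standards, running from natural abundance to somewhat above the feed, and expect xylem water at both heights to be near the feed value. I will blot off surface liquid, seal samples promptly against evaporation, and run the feed alongside them. The fraction of water derived from the feed is (sample − normal water)/(feed − normal water), using oxygen-18 atom fractions throughout.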